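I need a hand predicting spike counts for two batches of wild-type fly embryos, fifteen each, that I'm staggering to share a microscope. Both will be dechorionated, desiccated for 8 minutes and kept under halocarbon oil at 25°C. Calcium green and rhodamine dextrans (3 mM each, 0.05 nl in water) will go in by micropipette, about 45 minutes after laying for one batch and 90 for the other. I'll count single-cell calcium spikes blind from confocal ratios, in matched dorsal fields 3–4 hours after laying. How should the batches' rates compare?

Let's put both injections on the developmental clock. At 25°C, embryos at 45 and 90 minutes are both syncytial, and cellularization runs from roughly 130 to 180 minutes. Both batches therefore receive dye while the cytoplasm is shared.

Does the later batch have time to spread it? If we take a rough diffusion coefficient of 20 μm² per second for a small dextran, covering 250 μm from a central injection takes about half an hour. We have around 90 minutes before the cells close off. A larger dextran might leave some gradient, but the rhodamine ratio largely corrects for that. The dose also matches: 0.05 nl into roughly 10 nl gives about 15 μM of each dye, so calcium buffering is similar. Dextrans are retained for hours, so another 45 minutes costs us little signal.

We might also wonder about the puncture, since one batch has a fresher wound. Calcium entry and resealing play out over seconds to minutes, whereas imaging starts 135 minutes after one injection and 90 minutes after the other. To separate the batches, the disturbance would have to persist through cellularization and then fade between those two delays. That is unlikely in embryos that have sealed and develop normally.

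We should expect about the same spike rate per cell in both batches, with a ratio near one within embryo-to-embryo scatter. Activity may change across the 3–4 hour window, but both batches pass through the same stages, so the stagger is fine as planned.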